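Dear colleague,

A mouse grows obese after an inhibitory receptor subunit is deleted from its hypothalamus, and a hurried reader credits altered signalling. Yet those neurons can die over the following weeks, probably from overexcitation, and destroying the region also causes obesity. What looks like a change in cell behaviour may be a loss of cells.

Any hard, sustained push can wreck the cells that were meant to report on it, which brings me to your proposal.

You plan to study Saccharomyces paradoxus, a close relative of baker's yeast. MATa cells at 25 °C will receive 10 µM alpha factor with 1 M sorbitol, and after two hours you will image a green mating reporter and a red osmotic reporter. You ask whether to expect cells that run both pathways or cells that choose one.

Your double treatment corresponds to the deletion, and missing green to the obesity, since either signalling or death could produce it. The resemblance implies no common mechanism.

In baker's yeast, this mixture kills about a third of cells within two hours, against about 6% with pheromone in 0.75 M KCl. Nobody knows why. The dead can glow red, feigning a choice, while survivors can run both pathways. For your species, I can only suspect the same.

Begin with 0.75 M KCl. Pilot untreated cells, each stimulus alone and the pair, counting deaths with 0.01% methylene blue at two hours. Treat reporter-free cells likewise, which should expose any false red, and score only living cells.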